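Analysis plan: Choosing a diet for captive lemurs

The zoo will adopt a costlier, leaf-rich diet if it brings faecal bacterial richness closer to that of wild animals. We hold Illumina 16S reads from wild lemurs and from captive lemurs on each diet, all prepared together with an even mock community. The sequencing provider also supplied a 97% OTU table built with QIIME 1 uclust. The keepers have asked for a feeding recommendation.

The recommendation depends on richness, so we will validate the table first. We will not raise the abundance threshold to force the mock to its known count. Its members are all common, and such a threshold could erase the rare gut taxa that distinguish the diets.

Non-16S reads, including PhiX, will be excluded ahead of clustering and chimera checking. OTUs will initially need at least three reads and 0.005% of the study total. An analyst blind to group will tabulate each library's richness at 0.001%, 0.0025%, 0.005% and 0.01%, lowering the default if it excludes credible OTUs concentrated in a few animals.

We will confirm recovery of the mock's species and screen additional sequences for chimeric segments and matches to lemur libraries. Several-fold excess richness after filtering will trigger a contamination review and complete reprocessing with UPARSE. We have allowed time for this, because uclust can leave hundreds of spurious OTUs and inflates faecal diversity too.

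After rarefying to a common depth, we will recommend the diet only if it narrows the gap to wild animals across thresholds.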